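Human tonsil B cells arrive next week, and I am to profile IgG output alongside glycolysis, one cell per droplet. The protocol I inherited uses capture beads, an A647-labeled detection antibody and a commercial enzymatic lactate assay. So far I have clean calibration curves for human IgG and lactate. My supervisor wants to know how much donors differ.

My curves say nothing about living cells. Mouse B cells can destroy A647 fluorescence when lactate mix is present; whether human cells do is unestablished. I will therefore encapsulate cells, including the most activated, with and without mix. Before calculating secretion, I will express each whole droplet's deepest drop as a percentage of its starting brightness, since bead ratios can conceal fading. My cutoff will be the median plus three standard deviations among occupied, mix-free droplets. Cells beyond it have unmeasurable IgG. If they are numerous, excluding them risks bias, so donor IgG comparisons will use mix-free runs.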